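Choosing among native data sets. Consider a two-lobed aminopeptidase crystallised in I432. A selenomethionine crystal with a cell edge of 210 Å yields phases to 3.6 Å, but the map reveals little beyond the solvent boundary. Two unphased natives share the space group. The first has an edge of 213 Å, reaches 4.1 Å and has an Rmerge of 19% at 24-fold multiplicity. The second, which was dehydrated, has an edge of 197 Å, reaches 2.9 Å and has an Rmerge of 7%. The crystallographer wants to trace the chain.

Average across crystals with the 213 Å native first, refining an operator that starts near identity. Its high Rmerge largely reflects multiplicity. The sharper crystal is tempting, but 6% shrinkage can twist the lobes, and one rigid operator cannot superimpose differently bent molecules. Once the map improves, cut out each lobe's density, place the pieces separately in the 2.9 Å data by molecular replacement, and calculate phases from both together. Experience behind this order is limited, so treat the percentages as guides and check that averaging actually reveals new secondary structure.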